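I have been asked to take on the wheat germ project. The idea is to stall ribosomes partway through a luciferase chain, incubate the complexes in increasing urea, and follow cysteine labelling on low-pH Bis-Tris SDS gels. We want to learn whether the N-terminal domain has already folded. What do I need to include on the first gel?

I need paired lanes. Peptidyl-tRNA from SecM-stalled E. coli FLN5 complexes runs lower after intermediate urea, and mine might too, which I could mistake for cleavage or unfolding. After quenching the label, I'll digest part of every sample with RNase A and run it beside the rest, checking that the undigested bands sit higher. If both sets are level, I'll quantify normally. If only the undigested bands dip, I'll put that down to the tRNA, box each lane separately, and judge folding by the labelled fraction.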